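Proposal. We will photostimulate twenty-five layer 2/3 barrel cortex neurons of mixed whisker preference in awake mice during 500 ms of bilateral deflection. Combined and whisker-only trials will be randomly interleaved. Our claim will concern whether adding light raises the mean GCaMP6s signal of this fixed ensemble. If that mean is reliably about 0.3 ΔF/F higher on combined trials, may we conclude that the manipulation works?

Review. Bleaching would be most readers' concern, but random interleaving spreads it across both conditions.

I paused over the averaging of dissimilar cells, since an aggregate can disguise what its parts do. In worms, for instance, a test spanning the whole lifespan can miss a diet's effect on early deaths. Your targets will probably differ too. Well-driven, contralateral-preferring cells reach about the sum of their separate responses, while untuned and ipsilateral-preferring cells fall roughly 0.1 ΔF/F short.

For that to mislead, however, you would have to attribute the average to particular cells or predict them with a common discount. Your claim concerns the ensemble mean itself, measured directly in the same neurons under both conditions. Any suppression is already included, wherever it falls. Run the pooled comparison as proposed and, given that result, conclude that light raises the ensemble's mean signal.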